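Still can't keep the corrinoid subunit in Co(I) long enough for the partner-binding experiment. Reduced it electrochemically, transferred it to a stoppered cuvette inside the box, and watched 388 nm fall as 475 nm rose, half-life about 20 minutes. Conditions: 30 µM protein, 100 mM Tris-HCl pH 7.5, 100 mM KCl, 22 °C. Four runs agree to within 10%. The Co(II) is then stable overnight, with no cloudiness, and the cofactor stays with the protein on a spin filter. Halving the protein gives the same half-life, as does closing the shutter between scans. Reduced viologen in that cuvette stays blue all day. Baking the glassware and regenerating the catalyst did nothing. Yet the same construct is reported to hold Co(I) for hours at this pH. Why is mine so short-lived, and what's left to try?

My best bet is the Tris. Your controls argue well against oxygen, light and protein damage, but all keep the same buffer. In the photoreceptor CarH, Co(I) decays to Co(II) faster in Tris than in phosphate, even without oxygen. The mechanism is uncertain, and your protein may differ, so test it.

Exchange thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, since tenfold dilution would still leave 10 mM Tris. Run a Tris sample alongside at matched pH, ionic strength and temperature. If phosphate helps, add back 10 and 100 mM Tris. A rate that rises with concentration implicates Tris or something in it. Quote the buffer with any half-life.

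Check the published buffer too, and whether that sample still contained reductant or was held at potential, because those hours may reflect continuous re-reduction.

If phosphate doesn't help, protons may be oxidising your Co(I), which is thermodynamically allowed at pH 7.5. Compare pH 7.5 and 8.5 in dilute buffer other than Tris, and work higher if that slows the decay.

The other candidate is a trace metal or oxidant from the reagents or cell, including platinum, which catalyses hydrogen evolution. Try fresh, Chelex-treated buffer (HEPES if phosphate is unsuitable) and a carbon or gold electrode, with the counter electrode behind a frit.

For the binding experiment, put both proteins in the better buffer. If Co(I) still fades, I'd keep 0.5 to 1 mM titanium(III) citrate present, checking the pH and that the partner tolerates it. If it doesn't, measure in the poised cell with a low-potential mediator. Failing that, work cold with a fresh sample per point, since even your present half-life leaves about 93% Co(I) after two minutes.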